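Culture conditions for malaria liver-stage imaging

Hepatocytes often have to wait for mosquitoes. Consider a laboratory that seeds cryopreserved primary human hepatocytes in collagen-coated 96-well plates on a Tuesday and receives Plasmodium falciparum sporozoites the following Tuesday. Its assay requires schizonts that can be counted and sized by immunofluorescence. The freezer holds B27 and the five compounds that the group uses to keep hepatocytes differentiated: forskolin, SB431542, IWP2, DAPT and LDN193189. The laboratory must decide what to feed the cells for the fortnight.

Additives should be selected individually, by what they do to the parasite. Using all five preserves differentiation, but offers no gain over B27 medium and probably yields fewer, smaller schizonts, although three of the five help alone. The reason is unresolved. The cocktail creates a transcriptional state unlike that of fresh cells, and its ingredients may oppose one another.

Begin with serum-free Williams' E plus B27. In conventional serum-containing medium, permissiveness falls sharply two to five days after plating. B27 medium postpones this by about a week, whereas simply omitting serum does little.

Next, choose an additive for the endpoint. IWP2 at 0.5 µM increases size, DNA content and the maturation marker MSP1, without reliably raising counts. SB431542 at 10 µM mainly improves counts and MSP1. DAPT at 5 µM improves only counts and size. Forskolin and LDN193189 offer no clear benefit.

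Start treatment the day after plating, refresh daily, and resume after the three-hour inoculation. Returning infected cells to serum-containing medium forfeits the benefit of IWP2.

Most importantly, run any mixture beside both the base and its best single ingredient, with the same donor and sporozoite batch. Adopt it only if it outperforms both.

Image five and seven days after infection, because day three is too early for size differences. Score counts, HSP70-defined area, DAPI and MSP1 separately, and count host nuclei to exclude cell loss. Measure about 100 schizonts per well and compare medians over at least three independent experiments. To check Wnt dependence, include the activator CHIR99021 at 3 µM, which should reduce day-five size without altering counts.

The evidence against the cocktail is limited, coming mainly from one strain at day five, so measure the penalty locally. Smaller combinations are untested, and direct effects on the parasite remain possible. This guidance may not transfer to freshly plated cells, co-cultures, cell lines or other Plasmodium species.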